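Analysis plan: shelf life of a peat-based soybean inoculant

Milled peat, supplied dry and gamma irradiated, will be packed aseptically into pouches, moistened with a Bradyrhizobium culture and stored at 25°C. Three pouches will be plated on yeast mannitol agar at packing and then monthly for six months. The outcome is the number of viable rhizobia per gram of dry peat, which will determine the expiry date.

Attribute colonies to Bradyrhizobium only after excluding regrown peat organisms. Irradiation can leave rare survivors that multiply after wetting and conceal a decline in the product. Store replicate uninoculated pouches at matching moisture and temperature, plate them at every sampling through month six, hold the plates for two weeks and state the detection limit. Identify representatives of each colony type from inoculated pouches by strain-specific PCR. If controls remain blank and identity is confirmed, analyze total counts. Otherwise, multiply each total by its confirmed fraction, noting that competitors may also have suppressed the rhizobia.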